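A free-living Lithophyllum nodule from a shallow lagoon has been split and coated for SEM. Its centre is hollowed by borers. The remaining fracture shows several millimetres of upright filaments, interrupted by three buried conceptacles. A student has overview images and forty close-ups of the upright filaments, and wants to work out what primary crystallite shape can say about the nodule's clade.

The buried conceptacles matter most here, because cells that grew over them can supply a secondary hypothallus where borers have destroyed the original one.

The reasoning starts with how an image arises. It records the crystallites a cell deposited, any later alteration, and the viewing angle. In perithallus, the upright filaments, crystallites often appear ragged or granular, possibly through dissolution and recrystallization. Epithallial walls are seldom clearer. Both granular and rhomboidal types can therefore yield granular images, and forty such images cannot distinguish them.

It follows that shape should be read where plates are regular, in the hypothallus. Find prostrate cells above a conceptacle roof, near the pore canal. Primary crystallites lie outermost, so magnify boundaries between filaments, disregarding radial rods and lumen granules. Tilted on edge, plates mimic rods, so judge their faces. Rhomboids about 0.3–0.4 µm across in several cells, together with radial secondary rods, support Lithophylloideae without identifying a species. Record the tissue.

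The premise has thin support and laboratories disagree, so test it by imaging both tissues in a sequenced nodule.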